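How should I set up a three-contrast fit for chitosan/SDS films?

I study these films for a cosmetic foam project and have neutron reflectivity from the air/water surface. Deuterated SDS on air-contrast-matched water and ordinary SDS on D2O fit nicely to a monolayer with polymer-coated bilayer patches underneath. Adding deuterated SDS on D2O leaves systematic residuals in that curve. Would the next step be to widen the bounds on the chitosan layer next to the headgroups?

First test whether the third sample has the same patch coverage. In some polyelectrolyte/surfactant films, two contrasts can agree on about two-fifths coverage while deuterated surfactant on D2O shows none. Widening those bounds could distort your bound chitosan to compensate for deeper polymer that the sample lacks.

Calculate the third curve with the bilayer and its underlying chitosan both deleted, keeping the chitosan at the headgroups. Deleting only the bilayer tells you little, because it scatters almost like D2O. Then simulate all three curves from zero to above your fitted coverage.

Refit with common chain, headgroup and bound-chitosan parameters, keeping chains and headgroups equimolar. Link the thicknesses of the two deeper layers, but let each curve choose their volume fractions, down to zero. If that isn't clearly better than linking everything, stay with the linked fit.

This behaviour isn't established for chitosan, in either size or direction. A zero only means that no patches were resolved, and film variability or misassigned polymer could contribute. Fresh films and ellipsometry on all three compositions would help you tell.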